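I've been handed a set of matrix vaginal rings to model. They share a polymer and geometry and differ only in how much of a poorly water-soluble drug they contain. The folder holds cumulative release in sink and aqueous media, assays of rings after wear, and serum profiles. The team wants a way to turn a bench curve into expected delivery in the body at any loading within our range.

A quick fit with one conversion factor would promise more delivery with every increase in loading, and at the top it could be wrong severalfold. With only 0.5–0.75 mL of vaginal fluid available, the drug may reach saturation. Its removal then sets the pace, however well the sink test separates the rings.

I'll first see whether the aqueous curves lie on top of each other. That would only be a warning, since vessels can saturate too. Matching losses from two worn loadings would convince me.

Next I'll fit each sink curve as a burst plus fast and slow exponential pools, together totalling the loading. Leaving the amounts alone, I'll divide both rates by (1 + γ) until release at removal equals loading minus mean residual. Every loading gets its own γ, which should climb steeply along a plateau. For intermediate loadings I'll interpolate it.

The support for this is narrow and the saturation is inferred. I'll therefore hide one loading and see whether the slowed curves, passed through a pharmacokinetic model, predict its exposure and peak within 10%.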